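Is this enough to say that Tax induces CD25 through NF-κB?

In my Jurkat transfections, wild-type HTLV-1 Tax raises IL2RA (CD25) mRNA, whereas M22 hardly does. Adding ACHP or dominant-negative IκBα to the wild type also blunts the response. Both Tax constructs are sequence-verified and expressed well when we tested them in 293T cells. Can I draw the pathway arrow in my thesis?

First blot Tax in those same Jurkat cultures, since 293T cells can hide a problem. In T cells, losing NF-κB activity can destabilize Tax, even with unchanged mRNA and an NF-κB-independent promoter. All three results might just reflect less Tax. Not every lab sees this, so check yours.

If Tax is lower, reduce the wild-type plasmid in untreated cells, keeping total DNA fixed, until protein levels match. Your arrow gains support if those cells still clearly induce IL2RA and the blocked or mutant samples induce it much less.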